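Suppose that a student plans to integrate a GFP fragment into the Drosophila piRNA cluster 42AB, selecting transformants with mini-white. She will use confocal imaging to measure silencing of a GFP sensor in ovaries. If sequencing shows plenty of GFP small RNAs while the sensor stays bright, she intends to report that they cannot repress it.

**1. Why would that report be premature?**

Abundant small RNAs do not guarantee that a marked allele will show its phenotype. A Responder insertion in 38C1 overexpresses its small RNAs with 3xP3-DsRed present, yet weakens SD-Mad drive only after that cassette is removed. Whether mini-white at 42AB does likewise is an open question, but excision is the first thing to try.

**2. Could a mutant expected to boost the RNAs settle the matter?**

It could not do so alone, and the boost must be demonstrated. Kipferl loss, for example, affects several repeats and raises Responder piRNAs in ovaries without a consistent rise in testes. She would need replicated sequencing of her own tissue and genotype before counting any mutant as support.

**3. What should she do?**

She should build the donor with loxP on either side of mini-white, excise it with Cre, and use PCR to verify its absence and the fragment's presence. She should image two or three independent derivatives beside the marked allele, a Cre-exposed parental chromosome and an unmarked empty insertion in one background. That comparison checks for masking, and her report should rest on the derivatives.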